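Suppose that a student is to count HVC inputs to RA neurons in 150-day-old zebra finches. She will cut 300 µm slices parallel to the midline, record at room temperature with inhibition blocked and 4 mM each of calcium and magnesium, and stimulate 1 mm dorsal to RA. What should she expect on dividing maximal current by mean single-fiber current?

The method counts only fibers that remain continuous over a long stretch of a thin slab. Fibers running obliquely to a slab exit it and drop out of the tally. HVC axons probably do so here, although both nuclei sit similarly far from the midline. Each survivor can still give a normal current, so her denominator holds while her numerator falls, and the cells will probably seem more sparsely innervated than they are.

An oblique cut can save inputs that the parasagittal cut loses, though the gain is unquantified. She should mount hemispheres dorsal side down on a ramp of about 26°, first checking against flat-cut opposite hemispheres that the maximal evoked current rises. With tilted slices under her conditions, she can expect roughly 0.8 nA in total and 75 pA per fiber, or about 11 inputs, which she should report as a lower bound.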